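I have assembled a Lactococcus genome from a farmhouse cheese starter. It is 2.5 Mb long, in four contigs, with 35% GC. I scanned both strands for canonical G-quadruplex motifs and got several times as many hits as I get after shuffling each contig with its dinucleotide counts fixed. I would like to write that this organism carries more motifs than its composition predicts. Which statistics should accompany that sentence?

Redo the shuffle inside 1-kb windows, and let that result decide whether you write the sentence. Cut each contig into non-overlapping windows, shuffle each with its dinucleotides preserved, and rejoin them in order before scanning.

In AT-rich genomes, motifs often sit in G-rich patches a kilobase or more long. Chance matches climb steeply with guanine content, so those patches yield many motifs unaided. Shuffling a whole contig disperses the patches and sets the expectation too low. Expect most enrichment calls made that way to disappear under the local test, sometimes even very large ones. Preserving longer words does not itself keep the patches, and length × (GC/2)^12 is also unreliable.

Then finish the analysis as follows.

1. Make about 1,000 randomizations each for your whole-contig baseline, the 1-kb null and a 200-bp sensitivity check. Scan both strands exactly as you did for the assembly.

2. For each null, calculate p = (1 + randomizations with at least the observed count)/(1 + total randomizations). Give raw counts and log2((observed + 0.5)/(null mean + 0.5)), since plain ratios swing wildly when expectations are tiny.

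3. Mask the motifs and measure the density of runs of three or more guanines in 200-bp bins out to 1 kb. Flanks well above the genome average show that your baseline is inadequate.

4. Find motifs whose sequence recurs, and retest with each counted once.

The 1-kb width is not a proven optimum, and small windows can absorb real signal because motifs supply their own guanines. If the excess vanishes, say that it is shared with the surrounding DNA, which leaves function open. If it survives, claiming selection still requires aligning orthologous regions from close relatives and showing that guanine runs in motifs stay intact more often than other runs there. Neither outcome demonstrates folding in cells.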